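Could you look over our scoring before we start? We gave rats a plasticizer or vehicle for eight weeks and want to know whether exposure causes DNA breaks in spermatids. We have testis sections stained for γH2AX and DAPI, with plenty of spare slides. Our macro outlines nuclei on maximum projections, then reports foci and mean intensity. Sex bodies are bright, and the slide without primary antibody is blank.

First establish whether the signal inside those outlines belongs to chromatin. The developing acrosome presses against the nucleus, and anti-γH2AX may cross-react with it. This is an unconfirmed suspicion from mice, where labs disagree about signal in round spermatids, so test it in your rats. If it occurs, exposure-related changes in acrosome shape could mimic or hide damage. Your blank slide cannot tell you, because omitting the primary also removes its off-target binding. Sex bodies prove only that it binds the intended target.

1. Stain spare slides for γH2AX, DAPI and an acrosome marker, such as peanut agglutinin at about 5 µg/mL. Exclude bleed-through with well-separated dyes, sequential scans and single stains.
2. Acquire confocal planes about 0.3 µm apart. Read single planes and orthogonal views, since projections merge the two structures.
3. Examine every stage in normal testis for γH2AX tracing the acrosomal granule, cap or ridge. This determines whether you need any masking.
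4. For stages with overlap, dilate the acrosome mask by your measured optical blur, which is greater axially, and subtract it from the DAPI mask. Otherwise, score the entire nucleus.
5. Count a round spermatid as positive only for a focus inside that region. Start at twice nucleoplasmic background across two planes, calibrating on untreated and irradiated tissue. Log inseparable signals as unscorable.
6. Measure mean background-subtracted intensity in that region for elongating cells. Chromatin remodeling produces real γH2AX, at roughly steps 9–12 in mice, so match steps using rat criteria.
7. If you masked, compare each rat's results unmasked, masked and with a wider margin. Report excluded volume and unscorable cells by group. An effect lost on masking may be acrosomal.
8. Verify any remaining effect, masked or not, with an independent γH2AX antibody plus TUNEL or comet. Staining in H2AX-null tissue, if obtainable, is nonspecific.

These settings are precautions that need validating on your microscope.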